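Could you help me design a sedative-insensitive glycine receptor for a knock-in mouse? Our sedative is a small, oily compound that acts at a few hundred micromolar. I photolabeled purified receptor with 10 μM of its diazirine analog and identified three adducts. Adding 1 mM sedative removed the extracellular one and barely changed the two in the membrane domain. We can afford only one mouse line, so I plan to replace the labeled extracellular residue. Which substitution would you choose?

Put both membrane sites back on your candidate list before choosing an allele. A real site can stay labeled under a 100-fold excess of a weak parent, because the probe may bind more tightly or share the pocket. How often this happens is unknown, but missing such a site could leave your mouse sensitive.

Label at 3, 10, 30 and 100 μM probe, and plot each peptide's labeled peak area divided by its labeled plus unlabeled area. Favor curves that rise early and plateau, whatever their height. Then repeat competition, in replicate, at the lowest measurable probe concentration.

Early-labeling, protected sites rank first. Reproducible, early-labeling sites without protection remain unresolved, and deserve mutation if structural or functional evidence supports a pocket. Nonsaturating sites rank last.

Dock both compounds in the conformation the sedative stabilizes, since its pocket may lie one or two helical turns from the adduct. Mutate the lining and record glycine responses in cells, with and without sedative. If modulation persists, revisit the unresolved sites. Order the mouse once an allele removes modulation while preserving baseline function.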